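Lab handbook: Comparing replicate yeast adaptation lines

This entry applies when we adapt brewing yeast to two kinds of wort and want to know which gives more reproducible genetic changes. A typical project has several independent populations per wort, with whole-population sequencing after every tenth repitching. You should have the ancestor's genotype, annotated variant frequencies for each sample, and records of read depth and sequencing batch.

Do not rely only on a list of every gene ever mutated. Variants detected at a single time point, called transients, often add genes that no other replicate shares. They can create an apparent difference between worts whose lasting changes are equally reproducible.

1. Remove ancestral, synonymous and low-frequency variants to focus on credible new changes. This leaves any transient that briefly exceeded the cutoff.
2. Count the time points at which each mutation occurs in each population. Do so before grouping by gene, or two unrelated transients in one gene will resemble one lasting change.
3. Make a full gene set and a persistent gene set for each population, the latter from mutations detected at least twice. This is the step that matters most. Fixation is unnecessary, since a lasting variant may never take over.
4. Tally the genes found only in each full set. Compare the tallies with wort, depth and batch, because transients can be biological or technical.
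5. For both kinds of set, calculate J = |A∩B| / |A∪B| for every replicate pair, then the difference between worts in mean J. Subtracting chance overlap is no substitute, as it leaves the extra genes in the union.
6. Test each difference by permuting wort labels among populations, because pairs with a common member are dependent.
7. Restore high-frequency mutations first seen in the last sample and see whether the answer changes. They had no opportunity to recur.
8. Report both effect sizes and P values, using persistent sets for claims about lasting change. Transients probably explain a gap that collapses if the less similar group had more of them. A surviving gap has other causes too.

The filter cannot handle endpoint-only data, and sparse sampling may make it discard real adaptation. Persistence does not prove selection, and a nonsignificant difference does not prove equality.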